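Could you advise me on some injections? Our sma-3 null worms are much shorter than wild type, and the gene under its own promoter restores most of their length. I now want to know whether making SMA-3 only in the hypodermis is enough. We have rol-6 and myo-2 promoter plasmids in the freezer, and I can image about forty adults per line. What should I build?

Most people would grab rol-6, but build an elt-3 construct first. The collagen promoters rol-6 and dpy-7 can work in hypodermis yet give no Smad rescue alone. Expect only partial recovery even with elt-3.

If a construct does nothing, co-inject it with pharyngeal sma-3, driven by myo-2 and ideally also marg-1. Compare that mix with the pharyngeal constructs alone, scoring length gain over non-transgenic siblings in several lines. Substantial extra growth suggests a hypodermal contribution. Labs differ on these promoters, so check the ranking by running rol-6 alongside.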